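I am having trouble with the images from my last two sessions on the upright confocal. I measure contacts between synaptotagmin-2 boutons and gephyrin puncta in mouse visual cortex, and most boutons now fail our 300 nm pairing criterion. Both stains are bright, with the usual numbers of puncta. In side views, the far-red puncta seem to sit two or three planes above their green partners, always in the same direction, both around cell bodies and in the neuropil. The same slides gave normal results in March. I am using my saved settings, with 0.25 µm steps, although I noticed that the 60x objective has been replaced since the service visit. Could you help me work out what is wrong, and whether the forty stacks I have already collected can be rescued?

This looks like axial chromatic aberration from the replacement objective, and your stacks can very probably be rescued. Two or three planes is 0.5 to 0.75 µm, enough to push real pairs beyond 300 nm.

Image 100 or 200 nm multicolour beads, such as TetraSpeck, in your mountant with the same coverslips and settings. If they show the offset, ask the facility to check the objective's colour correction (ideally a plan apochromat) and, since the microscope was serviced, the laser and pinhole alignment. If they don't, check the immersion oil and any correction collar, then measure the shift in tissue using one primary detected with both green and far-red secondaries.

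To rescue the data:

- Measure the offset in x, y and z before anyone adjusts the microscope, and check whether it varies with depth or field position.
- Subtract it from the far-red coordinates, or translate that channel with subpixel interpolation, keeping the raw files.
- Exclude end planes that no longer have both channels, and rerun with your 300 nm criterion.
- Validate by reimaging a March slide and comparing its corrected pairing with the original result.

Avoid widening the cutoff or tuning the shift to maximise pairing, as both inflate chance contacts. If the offset proves inconsistent, reimage with the old objective or an equivalent.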